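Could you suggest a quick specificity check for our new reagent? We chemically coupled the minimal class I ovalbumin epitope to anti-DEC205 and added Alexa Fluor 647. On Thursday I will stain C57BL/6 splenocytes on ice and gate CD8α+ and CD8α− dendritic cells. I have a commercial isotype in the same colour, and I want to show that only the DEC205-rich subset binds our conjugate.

Expect some staining of both subsets, because this peptide can itself attach to dendritic cells, even on ice. Your commercial isotype would miss that, so make one with similar peptide loading. Fifteen minutes before adding either conjugate, give separate tubes buffer, 100 µg/ml unlabelled anti-DEC205, 15 µM free unbiotinylated peptide, or both competitors. The peptide is contributing if signal survives antibody blockade and free peptide largely clears the isotype staining. In that case, switch to a longer peptide or, preferably, genetically fused ovalbumin, and confirm that blockade now brings staining to background.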